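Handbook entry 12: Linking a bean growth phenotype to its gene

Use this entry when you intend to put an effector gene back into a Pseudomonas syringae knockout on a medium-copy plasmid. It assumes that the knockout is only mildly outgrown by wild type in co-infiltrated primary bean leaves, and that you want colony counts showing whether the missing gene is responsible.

1. Keep the native promoter and avoid strong overexpression, which reduces even wild-type growth.
2. Reserve plants for two weeks after infiltration. Rescue comes later than the defect, so a good plasmid looks useless at day 4 and partly effective at best at day 7.
3. Compete complemented and empty-vector knockouts separately, 1:1 against wild type, because defects sometimes disappear by themselves.
4. Divide output knockout-to-wild-type ratios by input ratios to correct for uneven mixing.
5. Make the call at day 14, well into the plateau, recording rescue when the complemented value is significantly above the empty-vector value.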